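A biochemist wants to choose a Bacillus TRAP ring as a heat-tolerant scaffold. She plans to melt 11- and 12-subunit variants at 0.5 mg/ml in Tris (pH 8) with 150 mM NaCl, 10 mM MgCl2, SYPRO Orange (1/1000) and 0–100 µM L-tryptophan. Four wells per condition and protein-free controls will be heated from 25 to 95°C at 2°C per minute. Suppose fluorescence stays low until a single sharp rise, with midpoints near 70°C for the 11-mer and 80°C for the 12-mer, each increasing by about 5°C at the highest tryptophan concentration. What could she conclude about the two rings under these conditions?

I picture a ring waiting in its well, with its hydrophobic core buried and dye colliding with its surface. Could the dye settle into the tryptophan pockets and stabilise it? To create the ranking, it would have to favour one ring by a full 10°C, twice the shift that the natural ligand gives here. With roughly 60 µM pockets to fill, that requires extensive binding, which should also make the folded protein fluoresce. The baseline stays low and both rings respond similarly to tryptophan, so I find this unlikely.

As heating proceeds, the ring feels the Tris drift toward roughly pH 7. Both variants follow the same drift, however, and when the 11-mer gives way after about 22 minutes, the 12-mer is holding together in identical buffer. It lasts another five minutes. Each spends little time hot and may unfold irreversibly, so I read these as apparent melting temperatures, which do not promise hours of survival just below them.

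She can conclude that the 12-mer is the more heat-tolerant ring under these conditions, by about 10°C, and that tryptophan stabilises both, consistent with binding to the folded rings. At 100 µM, their midpoints reach about 75 and 85°C. I would choose the 12-mer.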